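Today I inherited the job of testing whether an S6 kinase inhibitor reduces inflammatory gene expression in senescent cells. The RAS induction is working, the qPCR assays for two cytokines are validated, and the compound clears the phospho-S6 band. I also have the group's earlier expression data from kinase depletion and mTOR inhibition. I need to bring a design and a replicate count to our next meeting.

Plan for a slight reduction, about 20%, unless there are data for this very compound and endpoint. That goes at the top of my page, with a reminder that the figure is a planning judgment and that I may detect nothing.

It is tempting to borrow the depletion effect because the blot looks so convincing. But phospho-S6 and cytokines come apart in RAS-induced senescence. Losing either S6K1 or S6K2 lowers cytokines while hardly touching the band, and LY2584702 removes the band while hardly lowering IL1A or IL1B. I cannot borrow from mTOR inhibition either, since that also reduces 4EBP1 phosphorylation, which may account for its greater strength. The explanation is still unsettled.

My working order will be as follows.

1. I will convert the reduction r to cycles using δ = −log2(1 − r), which gives 0.32 for my assumption.

2. I will divide each independent pilot induction between vehicle and drug, then calculate the standard deviation s of the paired ΔCt differences.

3. I will schedule about 9.5(s/δ)² + 3 pairs, giving 80% power at two-sided α = 0.025 for each gene. Supposing s is 0.4, I need 18 pairs, whereas assuming a halving would suggest five. If 18 is beyond us, I will aim for a confidence interval that rules out a large reduction.

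4. I will run combined S6K1/2 knockdown and Torin1 as positive controls. Starting doses are 25 nM for Torin1 and 2 µM for LY2584702, if that is our compound, renewed every second day.

5. I will verify that cells given the S6K inhibitor lose phospho-S6, retain phospho-4EBP1 and stay arrested.

At the meeting I should say that the evidence covers just one inhibitor in one human fibroblast model, and anything else needs its own pilot. A small response beside successful controls would be credible, but S6K could still matter.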